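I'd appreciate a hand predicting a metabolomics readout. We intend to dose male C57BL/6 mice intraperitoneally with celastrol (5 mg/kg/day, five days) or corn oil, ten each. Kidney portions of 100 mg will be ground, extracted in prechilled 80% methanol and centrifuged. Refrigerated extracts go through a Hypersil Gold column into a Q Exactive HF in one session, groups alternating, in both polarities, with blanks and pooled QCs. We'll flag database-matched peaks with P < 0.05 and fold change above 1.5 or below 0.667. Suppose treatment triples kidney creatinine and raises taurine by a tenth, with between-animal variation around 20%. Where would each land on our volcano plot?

Let's imagine getting the wrong answer despite clean blanks and tight QCs. Working backwards, we reach the column: creatinine and taurine are very polar and elute near the solvent front with salts. If injured kidneys suppress ionisation differently, pooled QCs would average over that difference and still look reproducible.

How much would it take? To pull threefold creatinine below 1.5, treated extracts must halve its response relative to controls. To flag taurine, its response must rise roughly 36% or fall 40%. Suppression may be strong, but with equal tissue masses most is shared and cancels. Both compounds are abundant and ionise readily, so modest distortion is likelier than a changed verdict.

With 20% variation and ten mice per group, our standard error on the ratio is roughly 9%. Tripling is overwhelming against that, whereas a tenth is about one standard error.

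We should therefore find creatinine flagged in the upper right, near a log2 fold change of 1.6, with P well below 0.001. Taurine should sit unflagged near the bottom centre, around 0.14, with P roughly 0.3. Even if it reached significance by chance, it would miss our fold-change cutoff.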